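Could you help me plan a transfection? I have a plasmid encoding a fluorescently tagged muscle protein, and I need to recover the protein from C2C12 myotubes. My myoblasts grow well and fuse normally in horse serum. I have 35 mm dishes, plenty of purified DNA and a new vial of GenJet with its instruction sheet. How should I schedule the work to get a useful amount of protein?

Transfect the myoblasts while they are attached, and begin differentiation that same day. The manufacturer's procedure treats trypsinized cells in suspension, which impairs fusion and leaves you with little protein.

Seed 300,000 cells per dish and wait about 36 hours, until they are roughly 95% confluent. Let 2 µg DNA and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes at room temperature. Replace the culture medium with another 200 µL serum-free DMEM and drip on the complexes, so that the cells are just covered. After 20 minutes at 37°C, add 2 mL warm growth medium.

Wait 3.5 hours, rinse with PBS, and add 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Feed daily and harvest on day 7.

Support for this schedule is limited to one myosin fragment, so look for elongated myotubes, confirm your protein by Western blot, and check the harvest day with a time course.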